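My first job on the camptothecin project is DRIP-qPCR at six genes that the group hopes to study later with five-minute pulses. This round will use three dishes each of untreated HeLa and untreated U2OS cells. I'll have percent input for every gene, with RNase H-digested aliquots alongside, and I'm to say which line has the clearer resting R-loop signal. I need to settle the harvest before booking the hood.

The project's name makes me think about lysis timing. When human cells have just had five minutes of 10 µM camptothecin, immediate lysis makes DRIP miss fleeting gains and understate durable ones at certain loci. That experiment calls for a PBS wash and a quarter of an hour in fresh medium.

But none of my dishes will see the drug. I'm comparing two resting cultures, so there is no poison to remove and no drug-trapped topoisomerase I to release. Nor are these vehicle controls that have to match the handling of a treated arm. A recovery period would have no job to do.

What matters here is harvesting the two lines at similar confluence and extracting them equally gently. I'll include a negative locus, and use the RNase H aliquots to confirm that the enrichment comes from hybrids. The later pulse experiments will need their own matched controls.

For this round, I'll lyse directly in 0.5% SDS with 62.5 µg/ml proteinase K and run our ordinary DRIP.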